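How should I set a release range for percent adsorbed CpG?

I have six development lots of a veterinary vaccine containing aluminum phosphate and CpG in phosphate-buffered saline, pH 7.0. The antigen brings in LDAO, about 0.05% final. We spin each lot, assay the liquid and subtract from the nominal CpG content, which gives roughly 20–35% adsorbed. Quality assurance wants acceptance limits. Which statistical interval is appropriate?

Most people would start with the mean plus or minus three standard deviations. Here, that could set a specification on detergent incompatibility. Aluminum phosphate carries a negative charge and should hold little CpG, whereas 0.05% LDAO can mimic binding of a few tenths of the dose. It seems to precipitate free CpG, even at your pH and salt level, without any visible solid.

Validate the measurement before choosing an interval:

1. Work out each lot's final LDAO from all ingredients.
2. Make replicate CpG solutions without aluminum at zero, carryover and full buffer LDAO levels.
3. Apply your production hold and assay spin, then measure against matched blanks.
4. Divide every result by the zero-detergent result. Don't substitute your usual no-adjuvant control, since its LDAO can conceal the loss.

If recovery is incomplete, those six values cannot support limits. Cut the detergent if your antigen tolerates it, verify recovery in the full formulation through storage, and collect new values as 1 − (supernatant/control).

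Reports on this effect are inconsistent, and some binding may be real, so run the check on your own product.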